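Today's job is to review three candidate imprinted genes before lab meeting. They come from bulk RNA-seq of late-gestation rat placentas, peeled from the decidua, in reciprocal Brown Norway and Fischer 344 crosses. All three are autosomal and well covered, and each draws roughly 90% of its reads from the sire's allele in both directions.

Most people would test for a parent-of-origin effect across litters and accept what replicates. That reading becomes unsafe for maternally biased genes, because the mother's cells at the invasion front stick to the placenta and express genes that a bulk decidual correction underestimates.

My three favor the father, however. The dam's cells carry only her alleles, so they could weaken this signal but could never produce it. I will run the ordinary reciprocal test and report the genes that pass as paternally expressed imprinted genes.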